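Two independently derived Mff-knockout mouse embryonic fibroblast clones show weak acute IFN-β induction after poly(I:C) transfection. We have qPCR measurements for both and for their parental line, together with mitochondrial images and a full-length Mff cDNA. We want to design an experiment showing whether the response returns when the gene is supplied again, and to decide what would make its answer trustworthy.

Begin with what generates each measurement. Let T be total Mff and p the fraction phosphorylated at the AMPK site, serine 146. An ordinary blot reports T. Fission is favored by the phosphorylated pool, pT. MAVS clustering, and hence IFN-β induction, depends on the remainder, (1 − p)T.

As p approaches one, the signaling pool vanishes while the blot and mitochondrial shape still look rescued. Stable wild-type expression can raise p enough to leave IFN-β near knockout levels. We must therefore both limit phosphorylation and measure it.

1. Clone N-terminally FLAG-tagged Mff into pcDNA3.1 and locate the site in your isoform, since splicing shifts its number.
2. Limit p by expressing transiently. Lipofect about 1.25 µg per well of a six-well plate without selection. Keep cells fed, because energy stress activates AMPK.
3. Give parental and knockout controls equal empty vector, and reserve unstimulated wells to reveal induction by DNA.
4. At about 24 hours, adjusted by a pilot blot, transfect 1 µg/mL low-molecular-weight poly(I:C).
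5. Measure IFN-β mRNA about eight hours later, before the declining parental response narrows the gap.
6. Blot for phosphorylated and total Mff. Calculate R = (phosphorylated/total in the add-back) ÷ (phosphorylated/total in parental cells), which estimates relative p. Two-hour treatments with 2 mM AICAR or 20 µM compound C supply high and low references.
7. Accept rescue when IFN-β exceeds the empty-vector knockout and mitochondrial MAVS turns from diffuse to punctate. Failure with R well above one does not establish a clonal defect.

For a stable line, S146A fixes p at zero and rescues induction, at the cost of normal AMPK control. Run it beside wild-type, phosphomimetic S146D and empty vector.

This reasoning rests on limited fibroblast evidence, and why stable expression raises phosphorylation is unknown. Low-copy viral, inducible and knock-in systems are untested, so measure R if you use them.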